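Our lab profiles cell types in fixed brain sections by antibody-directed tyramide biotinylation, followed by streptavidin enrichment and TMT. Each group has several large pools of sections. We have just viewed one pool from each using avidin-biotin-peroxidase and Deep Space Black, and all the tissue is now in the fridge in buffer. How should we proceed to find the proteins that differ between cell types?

Tyramide attaches biotin covalently, whereas avidin holds it noncovalently and probably lets go in hot detergent. Your viewed pools can therefore be expected to enrich normally, and setting them aside would sacrifice precision.

Process them as individual replicates alongside the rest. Use sonication and an hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, halving the SDS before capture. Validation is sparse, so check that they cluster with their unstained partners and give comparable raw signal. Only a consistent offset beyond replicate variation warrants a staining covariate or removal.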